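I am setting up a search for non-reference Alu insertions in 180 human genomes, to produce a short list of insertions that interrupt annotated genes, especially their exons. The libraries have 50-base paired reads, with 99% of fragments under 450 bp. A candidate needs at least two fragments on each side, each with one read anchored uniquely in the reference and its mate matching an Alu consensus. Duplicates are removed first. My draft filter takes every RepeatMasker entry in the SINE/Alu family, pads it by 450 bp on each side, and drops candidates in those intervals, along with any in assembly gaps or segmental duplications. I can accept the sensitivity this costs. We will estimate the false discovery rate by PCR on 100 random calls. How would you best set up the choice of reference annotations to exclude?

Your filter has to remove places where the reference itself can supply a unique read with an Alu-matching mate. For annotated Alus, 450 bp of padding does that well. The longest 1% of fragments can reach further, but they would seldom provide two independent pairs on each side of one site. Duplicate removal and the same requirement suppress random chimeras, while excluding gaps and segmental duplications removes many bad anchors. The mask will cost you much genic sequence, but you have accepted that.

Does the SINE/Alu label cover everything that a 50-base read could match as Alu? It does not. Alu descends from 7SL RNA, whose many pseudogenes RepeatMasker files under srpRNA. SVA elements contain an Alu-derived segment and are also classified separately. Your aligner sees only sequence, so reads from either can count as Alu mates if the matching is permissive enough, while their locations remain unmasked.

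Requiring both flanks will reject some of these, especially long SVAs with the Alu-like part at one end. A short element between unique flanks, however, can collect support on both sides from perfectly ordinary fragments. It would then appear as a new insertion in many of your 180 genomes, and deeper coverage would only strengthen it. True exonic insertions are rare because selection removes them, so even a few such artefacts could occupy much of your short list. PCR on 100 random calls might show a low overall error rate while sampling almost none of the calls you care about.

How many would get through depends on your matching threshold, so I cannot give a number, but I am confident the family label is too narrow. I would keep your exclusions and add the SVA and 7SL-derived entries with the same padding. To catch unlabelled relatives, run overlapping 50-base pieces of the reference through your own Alu matcher and pad those hits too. Then inspect the reads behind each shortlisted call, especially any found in nearly everyone, before describing a gene as interrupted.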